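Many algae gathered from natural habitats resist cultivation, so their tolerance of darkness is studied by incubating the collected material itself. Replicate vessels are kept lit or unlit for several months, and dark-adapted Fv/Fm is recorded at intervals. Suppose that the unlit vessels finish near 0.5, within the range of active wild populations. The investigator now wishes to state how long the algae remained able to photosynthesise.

That duration cannot be read from Fv/Fm. The ratio describes the potential efficiency of the photosystem II still fluorescing, and in darkness it may hold or even rise while electron transport declines. The two can part within weeks, although how commonly this happens is unknown.

Pair every reading, from day zero, with a rapid light curve. Standardise dark adaptation at no less than five minutes, then use about nine 20-second light steps over a range that saturates fresh material. For each irradiance E, take the prevailing fluorescence F and saturated fluorescence Fm′, and compute Y = (Fm′ − F)/Fm′. Relative electron transport equals 0.5 × Y × E. Fit measurable responses to E/(aE² + bE + c), and compare the peak, 1/(b + 2√(ac)), with its initial value.

Only dates with measurable transport count as active. Dates lacking curves establish continued variable fluorescence and nothing further. A flat curve, once checked against a filtered blank and active cells, means that transport was undetectable. Distinguishing dormancy from death takes at least a week of retesting under favourable conditions.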